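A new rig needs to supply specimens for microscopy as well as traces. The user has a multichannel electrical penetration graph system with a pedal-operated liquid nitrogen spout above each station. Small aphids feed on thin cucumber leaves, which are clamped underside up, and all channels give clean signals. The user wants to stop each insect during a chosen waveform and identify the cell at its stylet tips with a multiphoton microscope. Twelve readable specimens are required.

Change the leaf orientation before using the spouts. As mounted, each aphid would take the stream directly, which tends to knock it away and extract its stylets. Nitrogen should land on the opposite face, with the insect sheltered below.

1. Secure each attached leaf in a rotating holder with an opening for the aphid. Fix the gold wire to a contact on that holder, so that turning does not tug it.
2. Once the aphid has a grip, slowly invert the leaf and clear the path from the spout. Verify that any feeding signal persists.
3. If suitable vacuum equipment is available, pump on the nitrogen for several minutes until it solidifies, and pour within about 15 seconds of venting. This should lessen insulating boiling. Otherwise, test ordinary nitrogen, which may be adequate.
4. With the recording running, pour onto the top face when the chosen waveform appears.
5. Heap powdered dry ice on the leaf at once.
6. Cut it into 95% ethanol at −78.5 °C. Allow at least two days there and at least one at −20 °C, then warm it slowly in a foam box.
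7. Inspect the underside in ethanol under a stereomicroscope with transmitted light. Include leaves without aphids, since bodies usually snap off and leave the stylets behind.
8. Dissect from the top face to the phloem, taking away the xylem. Only afterwards, excise about 50 mm² around the stylets to stain and image.
9. Confirm that the waveform lasted until freezing and that the tips are visible. Mark unidentifiable cells as uncertain.

Losing the stylets in half to two thirds of attempts is normal, so twelve specimens need at least 24 to 36 freezes, plus an allowance for dissection. Refine that with a pilot. This orientation is supported by experience with small aphids on thin melon leaves, and its advantage is unquantified. Thick leaves or stems may freeze too slowly, so compare retention and tissue preservation before switching for those.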